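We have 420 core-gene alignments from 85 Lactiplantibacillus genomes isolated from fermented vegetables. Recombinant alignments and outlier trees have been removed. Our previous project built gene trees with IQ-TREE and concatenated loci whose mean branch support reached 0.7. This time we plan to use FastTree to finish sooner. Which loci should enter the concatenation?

The natural first move is to put both programs' supports on a 0–1 scale and keep 0.7. But consider where those numbers originate. Each support compares a branch's likelihood with those of its local rearrangements, so it depends on the model and implementation as well as the alignment. A locus score, S = (sum of internal supports)/(number of internal branches), zeros included, inherits that dependence.

FastTree's SH-like supports run much higher than IQ-TREE's SH-aLRT supports, possibly through poorer model fit. Averaging preserves this shift, so a cutoff that would reject about half the loci can pass nearly all.

The cutoff must therefore stay with its program. Run `iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1`, divide S by 100, and apply 0.7.

If FastTree is essential, score about 50 representative loci both ways and choose the FastTree cutoff that best reproduces IQ-TREE's decisions. This recalibration is untested, so verify it on other loci, and keep IQ-TREE if the rankings differ greatly. Report the program, model, cutoff and fraction retained.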